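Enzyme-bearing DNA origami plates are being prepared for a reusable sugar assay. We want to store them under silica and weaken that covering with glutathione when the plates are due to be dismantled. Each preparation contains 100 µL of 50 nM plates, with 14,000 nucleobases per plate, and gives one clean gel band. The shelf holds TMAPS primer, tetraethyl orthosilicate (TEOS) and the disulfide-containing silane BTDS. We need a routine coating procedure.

1. Keep TEOS out of this reaction. Adding some to hurry BTDS along risks a permanent covering, even with BTDS in fivefold excess. The faster TEOS is thought to enclose the DNA in a network that glutathione cannot cut.
2. Find the nucleobase amount, which sets the doses. Here, 50 nM × 100 µL × 14,000 gives 70 nmol.
3. Prime with 420 nmol of TMAPS, a sixfold excess, so that silica grows on the DNA.
4. Rotate for four days with 8.75 µmol of undiluted BTDS, a 125-fold excess. A few hours will not protect the plates.
5. Treat one aliquot with fresh 10 mM glutathione for three hours and leave another untreated, so that any damage can be attributed to reduction.
6. Wash, allow at least three hours in magnesium-free Tris-acetate-EDTA, and run a gel with similarly challenged bare and TEOS-coated plates. Only TEOS-coated and untreated BTDS plates should survive. Extend growth and add more BTDS if the latter fail.
7. Repeat this check for each design and measure enzyme activity too, because the guidance has limited support and mixed results elsewhere.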